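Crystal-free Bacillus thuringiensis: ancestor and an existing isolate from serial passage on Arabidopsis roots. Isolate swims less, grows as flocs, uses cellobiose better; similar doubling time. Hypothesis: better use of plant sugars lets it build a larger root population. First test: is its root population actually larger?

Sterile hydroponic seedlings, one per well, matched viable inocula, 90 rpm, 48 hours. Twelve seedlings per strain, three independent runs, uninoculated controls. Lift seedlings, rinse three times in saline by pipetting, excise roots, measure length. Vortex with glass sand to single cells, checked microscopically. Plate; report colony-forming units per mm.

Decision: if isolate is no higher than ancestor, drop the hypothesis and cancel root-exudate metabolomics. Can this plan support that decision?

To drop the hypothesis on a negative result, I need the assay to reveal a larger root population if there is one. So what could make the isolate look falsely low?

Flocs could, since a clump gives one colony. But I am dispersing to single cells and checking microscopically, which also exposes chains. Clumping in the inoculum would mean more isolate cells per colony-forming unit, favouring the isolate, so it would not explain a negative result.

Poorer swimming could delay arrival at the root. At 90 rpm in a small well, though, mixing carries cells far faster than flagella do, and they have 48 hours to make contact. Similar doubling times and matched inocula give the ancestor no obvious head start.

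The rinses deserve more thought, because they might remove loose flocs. I need to ask whether the cells they remove could have been living on the root. The isolate sticks to itself, so it may grow outward in thick masses held on by only a few contacts. A pipette jet could tear those away while sparing a thin layer of ancestor. The very growth I am looking for would then go down the drain, and my microscope check comes too late to notice.

I can't work out from the strain descriptions whether that really happens. It has been seen experimentally with floc-forming Bacillus on roots: the biofilm may be thicker than the root, and much of it comes off in washing. That rests on visual observation, so I have no number with which to correct the counts.

I will replace the pipetting with two slow dips, and plate the dispersed material from those dips separately from the roots. I will also photograph seedlings in the well and after dipping, to tell shed root growth from flocs carried over in the medium. If the isolate loses visibly more, its root count is only a lower bound.

As written, the plan cannot justify cancelling the metabolomics. I will drop the hypothesis only if the isolate shows no advantage once those losses are accounted for.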